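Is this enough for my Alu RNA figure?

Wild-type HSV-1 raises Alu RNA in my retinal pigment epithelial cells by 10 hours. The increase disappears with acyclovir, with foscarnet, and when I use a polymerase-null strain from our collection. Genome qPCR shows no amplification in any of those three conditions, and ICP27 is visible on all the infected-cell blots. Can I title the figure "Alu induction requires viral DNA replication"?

Best answer: Not yet. All three blocks reduce template numbers and so lower total viral RNA. They would agree just as well if Alu induction only needed plenty of viral expression. An ICP27 band cannot show that expression is equal.

The most useful addition is an existing ICP4 mutant, which fails to replicate but overproduces immediate-early transcripts. Run it beside mock, wild type and your blocks, measuring genomes, viral gene classes and Alu RNA.

Sequence every condition, including the drug treatments. Add spike-ins to equal amounts of total RNA before ribosomal depletion, check that rRNA is steady, and calculate viral reads divided by spike-in reads, times one million. Library-size scaling misleads because host shutoff varies.

If the mutant induces Alu RNA, confirmed by a second assay and flat genome qPCR, replication is not strictly required. That alone would not prove that RNA amount is the trigger. If it fails, dependence is plausible, but remains confounded unless some nonreplicating condition reaches the viral RNA level of an inducing infection.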